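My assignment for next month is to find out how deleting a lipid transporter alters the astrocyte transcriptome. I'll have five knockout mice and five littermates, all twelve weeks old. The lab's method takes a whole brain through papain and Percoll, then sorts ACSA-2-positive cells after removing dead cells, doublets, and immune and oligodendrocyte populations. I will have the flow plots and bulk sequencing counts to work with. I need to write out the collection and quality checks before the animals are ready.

"ACSA-2-positive" is too loose for my protocol. That description covers a high population and an intermediate one, and collecting them together raises neuronal and endothelial markers even after the lab's exclusions. I might have dismissed neurons because so few adult ones survive dissociation, but a library records RNA regardless of how it got into the tube. I could end up crediting astrocytes with transcripts from elsewhere.

I'll keep the initial gates for live singlets lacking CD45, CD11b and O1. They deal with weakly stained mature oligodendrocytes and with myeloid cells that catch antibody on their Fc receptors. Then I'll outline the high and intermediate events separately and make sure their forward and side scatter profiles differ. That won't tell me what the intermediates are. They could be debris and other cells, or damaged astrocytes carrying extra RNA, and leaving them out helps in either case.

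I need a practice run on spare adults, because I have no established figure for the rise in markers or for the astrocytes I might sacrifice. I'll save unsorted suspension, a high-only sort and a high-plus-intermediate sort, count what I recover, and run qPCR for all three cell types. Poor depletion in both sorts would send me back to the preparation and gates.

For the ten experimental brains, I'll take only high cells and apply the same criteria regardless of genotype. Once the reads arrive, I'll plot log2 transcripts per million for Aldh1l1, Slc1a2 and Aqp4, which should be strong. Tubb3, Dcx and Reln for neurons, and Pecam1 and Tie1 for endothelium, should be very low, though still visible. Dcx and Reln miss many neurons, so I'll add Snap25 and Syt1 without assuming what they ought to read.

I'm writing "ACSA-2-high only" into the protocol, with both marker checks required before any genotype comparison.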